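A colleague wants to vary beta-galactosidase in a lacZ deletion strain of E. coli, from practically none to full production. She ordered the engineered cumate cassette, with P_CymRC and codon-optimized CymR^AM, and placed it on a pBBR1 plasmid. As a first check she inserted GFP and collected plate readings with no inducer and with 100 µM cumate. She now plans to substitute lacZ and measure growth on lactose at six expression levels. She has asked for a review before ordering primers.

Restore serine 110 and alanine 171 in the repressor, and keep P_CymRC and the rest of the codon-optimized cassette. This version is called CymR^GV, although both residues are wild type.

The evolved repressor looks like an upgrade, but its S110G and A171V substitutions increase uninduced expression on pBBR1, even in E. coli. It also responds at lower doses, which would crowd her six levels into a narrower window. A171V contributes most, but S110G causes leak on its own, so both must go. She should then check the circuit as follows.

1. Compare the reverted cassette with the evolved and canonical circuits on the same backbone in her strain. Expect it to be tightest, though the evidence covers only one backbone in two species, and copy number or repressor abundance could change the order. If the order is unexpected, swap the residues in both directions to separate protein effects from codon and promoter effects.

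2. Run a solvent-only control and twofold cumate steps from about 3 to 200 µM, going higher if there is no plateau. Calculate (fluorescence − blank fluorescence)/(OD600 − blank OD600). Assess the baseline, maximum and graded range separately. Her two existing conditions cannot reveal that range.

3. Examine uninduced cells by western blot. Then insert lacZ and compare uninduced ONPG hydrolysis with that of the deletion strain carrying no lacZ. GFP can miss meaningful leak, and enzyme too scarce to show on a blot can still make product.

4. If the remaining activity would compromise her lowest level, try integrating the circuit in single copy and repeat the assays.

5. Before interpreting growth, compare an empty circuit with a circuit-free backbone, each with and without cumate, on a carbon source both can use. The repressor itself can affect host physiology, so uninduced cells are not automatically a neutral reference.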